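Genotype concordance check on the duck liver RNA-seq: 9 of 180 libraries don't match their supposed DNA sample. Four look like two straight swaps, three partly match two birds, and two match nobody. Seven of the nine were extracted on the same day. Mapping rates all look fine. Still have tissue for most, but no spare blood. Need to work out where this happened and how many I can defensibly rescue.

I can probably rescue four now by relabelling, up to three more by re-extraction, and the last two only if I establish their identity. That means 175 usable birds, likely 178. The shared extraction day is my main suspect, and mapping rates wouldn't reveal duck mixed with duck.

First I'll compare all nine against every DNA sample with QTLtools mbv, then check tube order, library wells and indexes. Neighbouring extraction tubes would implicate that day, while neighbouring wells would implicate library prep. That day's passing samples need a contamination check too.

The swaps can be relabelled if matches are reciprocal and as strong as those of good pairs. Recorded sex against W-linked expression, plus any pedigree, can help show whether the RNA or DNA was mislabelled, which matters for linking phenotypes.

The partial matches are probably mixtures. I'll estimate contamination with VerifyBamID, rule out close relatives, and re-extract above about 2 to 3%, cutting from the tissue's interior.

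For the unmatched pair, I'll check coverage and DNA call rates first. Liver gives DNA, so I don't need blood: I'll genotype the remaining tissue for all nine where available. Tissue matching the blood puts the error at extraction or later, so I remake the library. Tissue matching only the RNA points to collection or blood handling, so I use the new genotypes for eQTL mapping. Anything unresolved gets dropped, and I'll check the results without the rescued birds.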